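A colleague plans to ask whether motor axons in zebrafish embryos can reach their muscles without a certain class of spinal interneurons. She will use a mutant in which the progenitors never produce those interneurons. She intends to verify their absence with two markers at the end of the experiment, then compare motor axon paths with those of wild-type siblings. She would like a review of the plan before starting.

An endpoint check can mislead when neurons are killed during development. In pupal fly T4 neurons, for example, dendritic signal persists for days after hid expression starts, so an apparently clean adult may have developed with much of that material present.

Here, the interneurons are never born. There are no dying cells or remnants for the motor axons to encounter, and a clearance time course would add nothing. Her marker check and sibling comparison suit the question, and she should proceed as planned.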